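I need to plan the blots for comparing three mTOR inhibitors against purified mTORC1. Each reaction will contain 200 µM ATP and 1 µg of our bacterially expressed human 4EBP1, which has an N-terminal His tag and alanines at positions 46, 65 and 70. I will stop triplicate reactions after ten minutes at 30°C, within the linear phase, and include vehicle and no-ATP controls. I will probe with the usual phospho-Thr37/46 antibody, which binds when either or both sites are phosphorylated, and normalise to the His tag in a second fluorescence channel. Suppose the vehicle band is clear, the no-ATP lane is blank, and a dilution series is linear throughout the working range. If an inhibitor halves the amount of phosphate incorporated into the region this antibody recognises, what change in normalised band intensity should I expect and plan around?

An antibody reports how many molecules it can bind, which need not track how much phosphate they carry. On wild-type 4EBP1, a molecule phosphorylated at both Thr37 and Thr46 could lose one phosphate and still be recognised. Halving the phosphate could then reduce the band by considerably less than half.

My substrate, though, has alanine at position 46. Of the two sites this antibody detects, only Thr37 remains, so each molecule carries either one relevant phosphate or none. Halving that phosphate must halve the number of molecules the antibody recognises. The alanines at 65 and 70 remove later phosphorylation sites that Thr37 does not depend on. The substitutions might alter the absolute reaction rate or antibody affinity, but every lane contains the same protein, and the clear vehicle band shows that it is both phosphorylated and detected.

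Could the blot distort that proportion? Binding to unphosphorylated protein would put a floor under the signal, but the blank no-ATP lane excludes that, along with any detectable phosphate present beforehand. A microgram is a heavy load for a western, so saturation would be a concern without the linear dilution series. The His tag lies at the N terminus and should report the substrate whether or not Thr37 is modified, so dividing by it corrects loading without cancelling the effect. Stopping within the linear phase also prevents the vehicle reaction from levelling off while the inhibited ones catch up.

The 200 µM ATP will influence how much of an ATP-competitive inhibitor is needed to reach half inhibition. It does not change what the band looks like once that point is reached, and all three compounds face the same conditions.

I expect the normalised intensity to fall to about 50 percent of vehicle, and I am confident of that to within ordinary blotting scatter, which the triplicates will show. I will plan around a twofold drop and keep the design as it is.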